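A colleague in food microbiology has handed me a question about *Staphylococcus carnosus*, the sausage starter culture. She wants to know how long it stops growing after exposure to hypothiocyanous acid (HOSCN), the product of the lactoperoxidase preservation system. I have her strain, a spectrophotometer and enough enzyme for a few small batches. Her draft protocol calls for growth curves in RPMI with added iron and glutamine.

I should not let the answer depend on RPMI alone. Its scarcity of reduced thiols suggests that HOSCN would act more strongly there than in broth, but that logic fails for *S. aureus* COL. That strain loses an hour or two of growth to 135–250 µM in LB, yet hardly responds in growth to 250 µM in supplemented RPMI. The mechanism is unsettled, and I cannot assume that another species behaves alike. I can, however, avoid picking a medium from its ingredient list.

After confirming that her strain grows in both media, I will bring each culture to OD540 0.5 and add either buffer or 250 µM from one freshly filtered and assayed batch. If only one medium shows inhibition, I will titrate there. If neither does, I will recheck the stock before calling the organism tolerant.

Next come three independent cultures at 0, 95, 135, 175 and 250 µM, tracked for at least four hours, with plate counts to distinguish pausing from dying. Any delay I report will name its medium.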